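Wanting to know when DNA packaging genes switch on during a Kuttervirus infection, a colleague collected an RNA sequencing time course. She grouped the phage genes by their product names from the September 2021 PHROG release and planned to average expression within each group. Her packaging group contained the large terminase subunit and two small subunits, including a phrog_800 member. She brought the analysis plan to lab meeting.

That average would probably blend two processes and could make packaging genes seem to switch on too early. The phrog_800 protein is more likely to help supply DNA building blocks, a job needed before and during replication. Its convincing family match cannot vouch for the family's name.

Before plotting, she should settle why there are two small subunits. The one next to the large subunit belongs in the group. For the other, she should run a profile search against pdb70, look for broad matches with probability over 80% and an E-value under 1e-3, and read along the genome. In Kuttervirus, this protein matches deoxynucleoside kinases, and its gene precedes those for thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase.

If her phage shows the same, she should move it to nucleotide metabolism as a putative deoxynucleoside kinase, logging the previous assignment, release and grounds. If the evidence is mixed, it belongs in neither average. She should also plot it separately, because its timing is only inferred and her own samples can test that expectation.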